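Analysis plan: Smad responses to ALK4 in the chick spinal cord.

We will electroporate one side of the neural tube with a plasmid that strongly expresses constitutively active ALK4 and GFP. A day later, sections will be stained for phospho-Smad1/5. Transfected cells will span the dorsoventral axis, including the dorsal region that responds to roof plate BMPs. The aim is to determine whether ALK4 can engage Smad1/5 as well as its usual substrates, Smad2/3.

The primary measure will be dorsal phospho-Smad1/5 in GFP-positive cells divided by that at the matching position on the untransfected side, averaged per embryo. GFP-only embryos, stained in the same batch, will set the baseline, and BMP type I receptor knockdown will provide a reference for loss.

We will test for change in both directions. Scoring only ectopic staining would overlook inhibition of the kind produced by activated Baboon, the fly counterpart of ALK4, which raises phospho-Mad in Mad-overexpressing cultures yet abolishes its gradient in the larval wing pouch. A ratio below baseline will indicate that ALK4 has an inhibitory effect in this tissue as well.

Capacity to generate the signal will be analyzed separately. Smad2/3 will be depleted with and without ALK4, and the combination will be repeated with BMP receptor knockdown. An absence of new staining with Smad2/3 intact will not count as a negative answer.

We will report that ALK4 can drive Smad1/5 phosphorylation if the combination exceeds both single treatments and the added signal withstands BMP receptor knockdown.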